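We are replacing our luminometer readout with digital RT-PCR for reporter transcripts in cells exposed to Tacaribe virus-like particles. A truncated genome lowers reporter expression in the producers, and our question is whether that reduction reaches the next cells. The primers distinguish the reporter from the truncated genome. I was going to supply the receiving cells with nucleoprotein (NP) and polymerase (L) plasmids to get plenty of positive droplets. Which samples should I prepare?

Your essential samples are receiving cells with no plasmids at all. Added NP and L can largely cancel the inhibition, probably by easing competition for replication machinery. Precise counting cannot recover a difference that the cells have already lost.

Put each supernatant on both plain and supplemented cells, wash off the inoculum, and harvest them together. Normalize reporter copies to a host transcript. Then, separately for each cell condition, divide the truncated-genome value by the control value. Masking appears as a quotient below one in plain cells that moves toward one with helpers.

Include supernatant from producers without L, plus reactions without reverse transcriptase to detect plasmid carryover. The plain-cell control must clearly exceed background and decrease with supernatant dilution. Resort to helpers only if signal is inadequate, scaling them by well area, titrating, and retesting dilution.

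Assay both RNAs in the particles too, since reduced delivery alone could lower your counts. Masking has limited support, from reporter activity, so let the paired samples establish it for RNA.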